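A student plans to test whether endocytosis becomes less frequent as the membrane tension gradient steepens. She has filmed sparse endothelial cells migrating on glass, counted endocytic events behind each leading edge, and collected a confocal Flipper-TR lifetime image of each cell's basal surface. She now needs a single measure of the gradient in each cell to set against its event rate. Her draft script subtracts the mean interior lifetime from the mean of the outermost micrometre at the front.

**Question 1. What would her script actually measure?**

It would measure the gradient plus a peripheral signal of potentially similar size. A band 1–2 µm wide has a raised lifetime even along retracting or actin-arrested edges. The probable explanation is that the section catches free membrane at the outline, and this reads about 0.25 ns higher than glass-adhered membrane. Protrusion contributes only around 0.2 ns, spread almost linearly over at least 10 µm. Variation in the band could therefore hide a relationship with endocytosis or suggest a false one.

**Question 2. How should she obtain the value for each cell?**

She should measure the slope beyond that band. She first uses the films to assign protruding front and retracting rear sectors. In both, she averages lifetime at 0.5 µm intervals of distance d from the closest edge. Next she pools the rear profiles and takes the point where they become flat as the cutoff for both sectors, with 2–3 µm as a first guess.

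She then fits τ(d) = a − G·d to each front between the cutoff and 10–12 µm, ending earlier if the pooled curves plateau and keeping that interval for all cells. G, in ns/µm, is the value to compare with event rate. Persistent movers should fall near 0.01–0.02.

**Question 3. What should she verify before trusting a correlation?**

The interval is inferred from profile shapes and has not been formally validated. Rear slopes across it should be close to zero, and G should hardly respond to a cutoff 1 µm deeper. Cells given 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide should keep the peripheral band while losing the extended slope. Even then, the correction is approximate, because a thin lamellipodium can keep both membranes within the section past the cutoff.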